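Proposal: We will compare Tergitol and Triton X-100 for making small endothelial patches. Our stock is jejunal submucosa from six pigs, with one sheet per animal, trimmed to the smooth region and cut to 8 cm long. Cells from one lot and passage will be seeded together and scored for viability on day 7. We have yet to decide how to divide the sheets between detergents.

Review: Variation between cell batches is the customary objection, but a single lot and passage answers it.

Dividing a specimen does raise the question of whether its parts represent the same thing. If they don't, a change of tissue gets read as an experimental result. In growing minipigs, for example, a skull opening comes to frame different cortex, so labelled sites hidden under bone seem to have stopped expressing.

That error needs different tissues to fall into different groups. In a full-width jejunal sheet, a lengthwise cut can separate smooth from wrinkled submucosa, whose unequal support for endothelium can reverse a detergent ranking. Your sheets contain only smooth tissue, so the comparison already lies within one region. Simply halve each sheet, assign the halves at random, and analyse the six paired differences.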